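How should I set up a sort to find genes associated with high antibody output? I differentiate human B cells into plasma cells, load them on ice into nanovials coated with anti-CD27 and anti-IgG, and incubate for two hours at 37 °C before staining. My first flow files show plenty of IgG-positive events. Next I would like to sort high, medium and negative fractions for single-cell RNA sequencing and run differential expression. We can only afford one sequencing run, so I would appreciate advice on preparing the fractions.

Put soluble anti-IgG into the cell suspension before it touches the nanovials. Your gene list depends on each nanovial reporting its own cell, and cold loading alone does not ensure that. Crowded plasma cells still leak IgG, which sticks to other cells' nanovials and survives washing. Non-secretors then enter your positive fractions and blur the expression differences.

Also cut your incubation to about 30 minutes. Two hours can fill the capture sites, merging your high and medium groups.

Here is the full preparation.

1. Use a density gradient to discard dead cells and debris, then wash and chill.
2. For every 250,000 cells in 50 µL, add about 1.4 µg of anti-IgG in 5 µL, giving about 25 µg/mL. Buy it unconjugated, because a biotinylated version could attach to the streptavidin.
3. Transfer this directly onto concentrated nanovials, at 1.4 per cell, and pipette throughout the pellet for 30 seconds on ice.
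4. Top up with 1 mL of cold, biotin-free medium and let it stand on ice for one hour.
5. Catch the nanovials on a 20 µm strainer and give them two cold 1 mL rinses. Leftover blocker would steal your real signal.
6. Flip the strainer, flush with 2 mL into a buffer-precoated tube, and centrifuge for five minutes at 300 × g and 4 °C.
7. Rotate in warm, blocker-free medium at 10 rpm and 37 °C for 30 minutes.
8. Stain on ice for IgG, plus surface IgM and IgA.

Your IgM and IgA cells serve as built-in negatives. They and the empty nanovials should look close to nanovials that never saw cells. You can gate at their 90th percentile, remembering that a tenth of them will pass.

Evidence on the size of the benefit is thin, so try blocked and unblocked loading by flow before paying for sequencing. You want the negatives to drop while the bright cells stay bright.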